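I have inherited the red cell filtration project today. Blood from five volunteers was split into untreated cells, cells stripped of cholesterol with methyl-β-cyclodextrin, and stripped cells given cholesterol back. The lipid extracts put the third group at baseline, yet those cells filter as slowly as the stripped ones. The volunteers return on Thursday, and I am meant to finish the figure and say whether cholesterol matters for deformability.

Normally I would accept the extracts as proof of repletion, but content can recover fully while the cholesterol-enriched domains at the rim stay missing and filtration stays poor. On Thursday I will label all three groups live with the cholesterol probe mCherry-D4 and count rim and central domains separately by confocal microscopy. Content, counts and the fraction at the rim must all match untreated cells, within tolerances set beforehand from untreated replicates. If the rims stay bare, slow filtration cannot rule cholesterol out, although it would not prove that those domains control deformability.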